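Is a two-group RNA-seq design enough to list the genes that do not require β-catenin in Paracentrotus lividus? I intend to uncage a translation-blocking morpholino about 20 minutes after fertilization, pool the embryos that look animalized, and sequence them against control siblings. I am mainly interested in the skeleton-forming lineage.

You need another group, made by injecting plain morpholino into unfertilized eggs. That treatment removes skeletogenic expression, whereas your schedule leaves the same transcripts within twofold of controls by qPCR, even though most embryos become animalized. Sequencing pooled embryos also measures abundance, so don't count on it, or on selecting by appearance, to expose the dependence. Unchanged expression after your later block is inconclusive. List a gene as independent only if its level and in situ pattern hold under a pre-fertilization block that eliminates both *tbr* and *foxA*.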